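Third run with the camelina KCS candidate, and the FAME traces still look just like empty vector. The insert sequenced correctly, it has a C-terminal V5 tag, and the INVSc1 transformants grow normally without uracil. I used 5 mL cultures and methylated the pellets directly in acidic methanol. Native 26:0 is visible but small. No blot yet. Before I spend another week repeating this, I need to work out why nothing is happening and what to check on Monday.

Do the V5 blot first, because poor expression is the leading suspect and growth without uracil only confirms the marker. Assuming a GAL1 promoter, check your medium too, since residual glucose represses it. Pregrow in 2% raffinose, induce with 2% galactose, and sample at 0, 8 and 24 hours. Blot whole-cell extracts with a V5 positive control, warming at 37 to 50 °C because boiling can aggregate membrane proteins.

If there is no band, confirm that the tag is in frame with no intervening stop, then try fresh transformants, induction at 20 °C and, failing that, codon optimization.

If there is a band, sensitivity comes next, since your small 26:0 suggests minor products could be missed. On Monday, concentrate your existing extracts and rerun them with standards through C30, comparing each long-chain peak relative to 16:0. Next time use 25 to 50 mL cultures, dry the pellets because water hinders methylation, and include a known active KCS such as Arabidopsis FAE1.

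If that control works and yours is expressed but silent, remove the tag, which may impair activity. Then consider a missing substrate or partner, trying CER2 coexpression if it resembles CER6. Some plant KCSs are inactive in yeast, so my fallback would be transient expression in Nicotiana benthamiana.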